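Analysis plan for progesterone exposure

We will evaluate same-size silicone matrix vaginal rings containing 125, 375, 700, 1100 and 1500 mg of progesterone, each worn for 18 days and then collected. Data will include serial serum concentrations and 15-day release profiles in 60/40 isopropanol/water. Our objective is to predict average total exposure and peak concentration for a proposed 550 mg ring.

Delivery will be anchored to residual drug in the collected rings. In rings of this kind, worn release levels off from 375 to 1500 mg while solvent release roughly triples, so solvent scaling exaggerates delivery.

1. Calculate mean worn release at each loading as loading minus residue.
2. Fit each solvent profile as a burst plus fast and slow exponential pools, together summing to the loading.
3. Divide both rates by (1 + γ), selecting γ per loading to reproduce worn release.
4. Fit γ against loading with a quadratic, for interpolation only.
5. Drive a population serum model with the slowed curves. Withhold 375 mg, refit and predict it, targeting errors within 10% for both endpoints.

A reviewer asks, "How much can we trust this, and what if it misses?"

It is workable for these rings, though it has not been shown to beat other approaches. Allow for peaks being off by up to about a fifth, even at fitted loadings. If both targets are met, we will report the 550 mg prediction. Otherwise, we will measure serum concentrations with that ring directly.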